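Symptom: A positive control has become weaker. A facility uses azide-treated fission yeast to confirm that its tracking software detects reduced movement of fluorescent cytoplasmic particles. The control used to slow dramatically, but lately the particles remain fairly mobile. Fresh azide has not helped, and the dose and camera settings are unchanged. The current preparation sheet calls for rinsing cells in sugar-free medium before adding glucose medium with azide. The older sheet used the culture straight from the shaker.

Suspect the rinse before raising the dose. In budding yeast, washing first roughly halves azide's slowing effect compared with direct addition, possibly because the cytosol acidifies less. Fission yeast may differ, so test it. Split one culture, add azide directly to half, and give the remainder the same dose after rinsing. Match medium pH and exposure time, and include an azide-free control for each route. Compare 1 − K(treated)/K(untreated), where K is the diffusion coefficient, and measure cytosolic pH with calibrated pHluorin. If direct addition restores the response, specify that route on the sheet.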